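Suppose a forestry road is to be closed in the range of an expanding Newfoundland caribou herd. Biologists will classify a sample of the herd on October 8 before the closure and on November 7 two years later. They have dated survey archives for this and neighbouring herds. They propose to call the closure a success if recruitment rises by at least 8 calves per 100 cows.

Begin by working out what the 30-day difference in dates could contribute.

**1. How is that calculated?**
Regress archived growth-period ratios on day of year, herd and linear year. Multiply both 95% limits of the date slope by 30.

**2. Wouldn't a November count understate any benefit?**
That is unsafe to assume. During growth, these caribou average about 10 more calves per 100 cows in surveys a month later, conceivably because mothers rejoin visible groups late.

**3. Should the proposed threshold stand?**
No. Require a rise beyond both products plus sampling error or, better, fly both surveys on October 8.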